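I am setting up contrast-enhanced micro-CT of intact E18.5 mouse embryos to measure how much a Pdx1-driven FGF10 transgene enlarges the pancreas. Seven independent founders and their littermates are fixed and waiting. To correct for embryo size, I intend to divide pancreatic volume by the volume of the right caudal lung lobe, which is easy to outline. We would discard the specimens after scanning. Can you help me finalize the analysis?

Organ volumes in these embryos reflect everywhere FGF10 has acted during development. The young lung expresses a little PDX1 and normally loses it by about E14.5. With FGF10 as cargo, the expressing cells seem to be retained and multiplied, and their secretion reshapes the surrounding tissue. Anticipate lung malformation in around half of founders. An enlarged reference lobe could hide real pancreatic growth, so make lung an outcome.

1. Choose the organs to outline by shared foregut origin, FGF10 receptor expression and knockout phenotype. Include lung, stomach and duodenum with pancreas, and assume no other candidate is unaffected.
2. Check candidates for weak PDX1 in separate wild-type embryos at bud stages. Late tissue will not reveal that history.
3. Scan chest and abdomen in all seven. Your prenatal collection retains animals that might have died at birth.
4. Segment all five lobes individually, recording volume and, where resolved, terminal branch spacing. This matters most, because one lobe alone may be malformed and a total volume can obscure it.
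5. Compare absolute volumes with those of nontransgenic littermates, using crown-rump length to account for size. Even an ordinary-looking transgenic lobe may have had earlier exposure.
6. Keep the specimens, since CT cannot show where FGF10 was made. Pilot your contrast treatment for RNA and antigen preservation, then test each lobe by transgene-specific RT-PCR and in situ hybridization. Cut several planes, as the sources can be tiny.
7. Double-label FGF10 and PDX1. Abnormally late PDX1 would favour progenitor maintenance, although missing repressor elements in the promoter could also play a part.
8. Report how many founders have lung changes. The same defect across independent insertions points to the construct. With frequency p, seven founders reveal it with probability 1 − (1 − p)^7, about 99% at one half.

That frequency is thinly supported and concerns visible anatomy, so score RNA results separately.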